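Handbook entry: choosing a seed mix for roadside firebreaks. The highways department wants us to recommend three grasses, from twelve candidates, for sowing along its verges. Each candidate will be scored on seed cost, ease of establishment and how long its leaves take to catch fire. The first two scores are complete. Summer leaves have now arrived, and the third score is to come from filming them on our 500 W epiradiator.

A hasty recommendation could reward timing noise, because grass touching the disc can ignite instantly, whatever its species.

1. Support the leaves on wire mesh about 1 cm above the disc. Gentler heating stretches delays to a few seconds.
2. Check for 370–400 °C at the empty mesh with a thermocouple, because heaters vary.
3. Try your extreme samples first, since evidence for these settings is limited. Raise the mesh if the finest, driest leaves flame immediately, and lower it if the wettest only smoulder.
4. Lock that height before scoring, so candidates are comparable.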